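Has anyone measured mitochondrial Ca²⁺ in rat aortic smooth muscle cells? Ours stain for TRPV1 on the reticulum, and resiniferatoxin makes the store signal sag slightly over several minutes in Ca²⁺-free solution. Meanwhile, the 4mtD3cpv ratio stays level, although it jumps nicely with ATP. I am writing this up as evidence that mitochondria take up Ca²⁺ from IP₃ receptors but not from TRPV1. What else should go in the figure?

A slow store leak may raise matrix Ca²⁺ only slightly, because SERCA keeps reclaiming what escapes. An ATP burst can therefore register on 4mtD3cpv while real uptake from a leak stays hidden. Your figure needs a repeat with the more sensitive mito-R-GECO1.

Transfect two days ahead and acquire RFP images at 5-second intervals in Ca²⁺-free solution plus 1 mM EGTA. After a baseline, add resiniferatoxin at a dose checked against your store sensor, which may be as high as 10 µM. Watch the next few minutes, then add 1 µM ionomycin to confirm responsiveness. Resist incubating longer for a bigger signal, as matrix Ca²⁺ can be below its starting level after half an hour.

Subtract background, take baseline as F₀, and plot (F − F₀)/F₀ beside time-matched vehicle, with the proportion of responding cells. Include TRPV1 knockdown and a matrix pH measurement, since rising pH also brightens this probe.

The sensor advantage is based on one cardiac line, so your cells may differ. If this probe also stays flat despite confirmed release, your interpretation becomes much stronger.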